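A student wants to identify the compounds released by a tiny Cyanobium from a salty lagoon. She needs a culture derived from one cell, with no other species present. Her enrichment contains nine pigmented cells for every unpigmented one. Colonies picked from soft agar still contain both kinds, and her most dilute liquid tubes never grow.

How do these results arise? Contaminants probably swim through agar to colonies, while extreme dilution removes bacteria that the cyanobacteria need.

What should she do? She should embed 100,000 live helper bacteria/mL in 0.3% agarose medium, overlay a 0.2 µm filter, and completely dry 10 µL drops averaging one cyanobacterium onto it. Chemicals cross the filter, and drying stops swimming.

How will she know it worked? Success with Cyanobium is uncertain, so she should check that colonies roughly equal cells deposited, supporting clonality, and test purity by broth and DNA staining.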